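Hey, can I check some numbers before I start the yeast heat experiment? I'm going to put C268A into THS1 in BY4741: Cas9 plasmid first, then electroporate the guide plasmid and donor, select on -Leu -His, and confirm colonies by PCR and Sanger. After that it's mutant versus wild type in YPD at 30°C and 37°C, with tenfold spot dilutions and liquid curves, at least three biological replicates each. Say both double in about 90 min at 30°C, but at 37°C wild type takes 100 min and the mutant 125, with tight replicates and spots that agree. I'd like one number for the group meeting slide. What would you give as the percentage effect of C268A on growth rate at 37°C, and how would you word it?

I'd give 20%: "C268A lowers growth rate by about 20% at 37°C (doubling time 125 versus 100 min), with no detectable difference at 30°C." Rate is ln 2 divided by doubling time, so the mutant grows at 100/125, or 80%, of the wild-type rate (0.33 versus 0.42 per hour). The tempting 25% is the increase in doubling time.

I considered a stray Cas9 edit, but yeast's small genome offers few near matches to a guide, and breaks without a matching donor are mostly repaired faithfully or kill the cell. Such a rare mutation would also have to slow growth specifically at 37°C, so I'm comfortable crediting C268A. Show the spots alongside as qualitative support.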